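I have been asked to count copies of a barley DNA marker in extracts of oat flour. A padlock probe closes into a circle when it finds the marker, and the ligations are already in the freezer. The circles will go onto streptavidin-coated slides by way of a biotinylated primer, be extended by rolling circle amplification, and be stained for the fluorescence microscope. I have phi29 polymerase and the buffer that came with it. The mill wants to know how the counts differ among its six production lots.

I should put 15% PEG 4000 in the amplification mix. With the supplied buffer alone, products sprawl over this kind of glass as dim patches with several peaks, so I would miss some and count others twice. With PEG, each captured circle should give about one bright, round spot. Compaction oligonucleotides would give me far fewer spots, and I gain nothing by adding them as well.

Each 50 µl needs 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of polymerase at 10 U/µl and 27.75 µl of water. After capture and washing, I will incubate this on the slide, sealed and humidified, for two hours at 37 °C. Then I can wash twice and stain, since the spots keep their shape without PEG.

The optimum rests on one slide type, so I will first try 0, 10, 15 and 20% on ours, judging count, brightness and roundness. Converting spots to barley copies still requires calibrating ligation and capture losses.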